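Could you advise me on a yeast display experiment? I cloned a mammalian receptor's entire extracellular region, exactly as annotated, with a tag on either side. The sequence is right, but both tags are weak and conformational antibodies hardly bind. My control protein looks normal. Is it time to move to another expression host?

Test shorter constructs first. Annotated ectodomains can include a hydrophobic membrane-proximal stretch that strongly suppresses both tags and nearly eliminates conformational binding, so your result need not mean the fold fails in yeast. Remove any such stretch outside the fold, sparing structural cysteines and needed epitopes. Drop any native signal peptide, which can do similar harm. Compare trimmed and original versions in three independent inductions, dividing each geometric mean by the trimmed value. Evidence comes from one protein, so rescue is not guaranteed. Suspect the fold if tags recover without binding.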